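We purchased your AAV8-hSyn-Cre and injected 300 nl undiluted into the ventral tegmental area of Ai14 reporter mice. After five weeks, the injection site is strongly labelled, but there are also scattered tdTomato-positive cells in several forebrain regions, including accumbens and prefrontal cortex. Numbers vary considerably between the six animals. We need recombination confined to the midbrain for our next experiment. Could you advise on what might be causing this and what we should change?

The likeliest cause is retrograde transduction. Accumbens and prefrontal cortex both project to the VTA, AAV8 can enter their terminals, and Ai14 is permanently labelled by very little Cre.

We suggest piloting 1:10 and 1:100 dilutions at 100 to 150 nl, checking at your planned endpoint. Inject at about 50 nl per minute and wait ten minutes before withdrawing to limit reflux, which could explain the variability.

In your existing sections, labelled cell bodies in VTA input regions support retrograde uptake, whereas cells along the track indicate reflux. Please also check an uninjected littermate for background recombination.

If dilution is insufficient, try AAV2, which spreads less. If you only need dopamine neurons, a Cre-dependent vector in DAT-Cre mice gives tighter targeting.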